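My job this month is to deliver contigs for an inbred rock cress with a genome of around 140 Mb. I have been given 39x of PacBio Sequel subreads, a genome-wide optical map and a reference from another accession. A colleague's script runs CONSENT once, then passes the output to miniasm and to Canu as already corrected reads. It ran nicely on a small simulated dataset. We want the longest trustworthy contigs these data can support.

The Canu input is the decision that matters most. On a genome this large, swapping its correction for CONSENT can shrink NGA50 by a factor of roughly ten to thirty and discard around a third of the assembly, however well miniasm does. A small simulation could miss that and even rank the assemblers backward.

First, I will change the script so Canu receives raw subreads and runs every stage.

Second, I will keep the corrected miniasm branch and add one that assembles raw reads and polishes afterward. Correction can fragment miniasm's output as well, depending on the dataset.

Third, I will score each complete pipeline on NGA50, misassemblies and base accuracy, remembering that some differences from the reference are biological. Both total length and sequence in contigs longer than 50 kb should approach 140 Mb. Any collapsed output from the old Canu branch gets replaced by the raw-read run before I consider tuning. Support from real genomes is sparse, so I won't presume that even full Canu wins.

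If corrected miniasm remains competitive, I will bring in the map:

1. I will digest the draft computationally with the map's enzyme and align the contigs to the map, retaining low-scoring placements. Single reads carry too few sites to place.
2. I will number the map fragments consecutively, chromosome by chromosome.
3. I will label each read with the fragments its best contig alignment spans, leaving it unlabeled if that contig is unplaced.
4. I will renumber within each chromosome so unused labels leave no gaps.
5. I will reassemble with Kermit, which drops overlaps between reads whose labels are neither shared nor adjacent. Label propagation stays off because it can lose sequence.

The map might add around a tenth to NGA50. That expectation assumes error-free maps and narrowly tuned settings, so I will verify it against the unguided assembly.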